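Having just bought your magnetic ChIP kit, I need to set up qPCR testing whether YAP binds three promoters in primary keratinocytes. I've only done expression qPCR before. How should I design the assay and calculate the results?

Design primers against genomic DNA at the likely binding sites and report percent input, which replaces housekeeping gene normalisation.

1. YAP binds mainly through TEAD, so centre 80 to 150 bp amplicons on TEAD motifs or published YAP/TEAD peaks, with primer melting temperatures near 60°C.
2. Include the CCN2 (CTGF) or ANKRD1 promoter as a positive control, two negative regions far from peaks (one of them an active promoter), and an IgG IP.
3. Test primers on diluted input DNA, aiming for 90 to 110% efficiency and one melt peak.
4. Follow the kit manual for chromatin and antibody amounts, aim for 200 to 500 bp fragments, and reserve 2% as input before the IP. Purify input and IPs into equal volumes.
5. Run 2 µl per reaction in triplicate, using three independent cultures, ideally from different donors.
6. Subtract 5.64, which is log2 of 50, from the 2% input Ct. Percent input is then 100 × 2^(adjusted input Ct − IP Ct). For example, input at 25 and IP at 28 gives 0.25%.

Look for signal reproducibly several times above both IgG and the negative regions. Active promoters can give nonspecific enrichment that IgG misses, so confirm that the signal drops with the same antibody after YAP knockout or efficient knockdown.

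Harvest subconfluent cells in low calcium medium, because crowding and differentiation move YAP out of the nucleus. If the positive control is weak, crosslink with 2 mM DSG for 30 minutes before formaldehyde.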